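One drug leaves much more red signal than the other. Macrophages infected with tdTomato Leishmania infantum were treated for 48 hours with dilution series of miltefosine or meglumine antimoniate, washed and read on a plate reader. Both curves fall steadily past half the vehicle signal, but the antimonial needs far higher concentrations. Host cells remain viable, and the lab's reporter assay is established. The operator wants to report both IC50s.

Leftover red signal can mislead when macrophages receive flavonol aglycones, which at tens of micromolar can add background that resists washing and blanking. Those compounds call for stained amastigote counts. Neither drug here is a flavonol, and both are suited to the fluorescence readout, so analyse the plate as usual.

Subtract background, calculate inhibition as 100 × (1 − treated signal/vehicle signal), and fit each series by nonlinear regression. Both cross 50%, so report both IC50s and read the antimonial's higher value as lower potency under these conditions.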